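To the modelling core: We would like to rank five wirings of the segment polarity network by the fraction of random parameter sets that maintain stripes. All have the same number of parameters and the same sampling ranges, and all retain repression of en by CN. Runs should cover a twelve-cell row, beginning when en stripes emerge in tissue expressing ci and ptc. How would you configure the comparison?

Reply: Extra adjustable parameters are the usual objection to such rankings, but your variants are matched on that count. We would pay more attention to the regulators that predate the first time point. A multistable model that begins without them passes through conditions the tissue never sees, and may become trapped in a state it would otherwise avoid.

For you, the danger is a spell without CN, during which WG is free to activate en outside its stripe. That can reduce success roughly sixfold. The penalty needn't be equal across wirings, so a variant might come first merely because it makes CN quickly, and you would credit it with better maintenance.

We would start the ci and ptc products at steady state, recalculated for every parameter set under every wiring. With EN and HH fixed at zero in a single cell, we will solve for ci, CI, CN, ptc and PTC by root finding, trying several guesses to check that the solution is unique. All cells outside the en stripes receive these levels. Each wg cell also receives wg and WG at 1, the cell behind it receives en and EN at 1, and all other values are zero. We will run the same sets with an empty background too, and send you both fractions for each wiring, with the ranking based on the equilibrated runs.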